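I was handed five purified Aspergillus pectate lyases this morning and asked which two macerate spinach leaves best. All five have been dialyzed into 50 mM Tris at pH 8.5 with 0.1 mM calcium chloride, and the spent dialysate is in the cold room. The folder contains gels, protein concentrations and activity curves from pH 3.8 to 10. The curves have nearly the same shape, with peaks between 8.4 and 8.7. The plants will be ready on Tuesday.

Can I use these tubes as they are? A common buffer distorts a ranking when it sits near one enzyme's optimum and far from another's, because the second then looks feeble however capable it is. With scattered optima, I would have to move each protein into a buffer of its own.

These curves, though, practically coincide, and pH 8.5 is at the top of all five. Nobody is handicapped. Another round of dialysis would cost time and protein to arrive at the same conditions, so I am keeping the Tris.

On Tuesday I will spin the stocks, confirm that they are still active and bring each to 0.4 mg/mL with the saved dialysate. I will infiltrate leaves on several plants, rotating positions and including patches of dialysate alone and of inactivated enzyme. My first look will be at five hours, followed by daily checks for up to a week, with soft tissue and dry lesions in separate columns. If the leaders all collapse their patches, I will dilute until they separate, then choose the top two.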